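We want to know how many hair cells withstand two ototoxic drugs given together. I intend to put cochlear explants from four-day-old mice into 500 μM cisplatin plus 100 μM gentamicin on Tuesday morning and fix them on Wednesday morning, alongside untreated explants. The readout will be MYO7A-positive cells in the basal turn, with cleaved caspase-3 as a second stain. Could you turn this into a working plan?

What stands out is the full day at 500 μM cisplatin. In neonatal mouse explants, that exposure leaves basal hair cells in place with only faint MYO7A, even when 100 μM gentamicin is included. Your readout would call those cells dead, so base the count on phalloidin and intact nuclei.

Prepare at least four organs per group. Fix for 25 min in 3% formaldehyde, block, and apply your two primary antibodies overnight. Include 0.25 μM phalloidin with the secondaries for 1–3 h, then add Hoechst. Take confocal stacks, with a high-gain MYO7A image to show the dim cells.

Along 100 μm of basal turn, accept every hair cell that has a phalloidin outline and an intact nucleus. Read caspase-3 in side views, since supporting cells stain strongly at this cisplatin dose and a projection superimposes the layers. Keep parallel treated explants in drug-free medium until Thursday to see whether the cells persist and regain staining.

For Wednesday's result, divide the treated structural count by the untreated one, including cells with no visible MYO7A.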